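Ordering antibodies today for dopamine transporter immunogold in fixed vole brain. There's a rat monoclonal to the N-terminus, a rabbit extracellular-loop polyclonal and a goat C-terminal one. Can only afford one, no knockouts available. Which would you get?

I'd get the rat monoclonal to the N-terminus, assuming it's the widely used DAT-Nt clone. It has a long record in pre-embedding immunogold of aldehyde-fixed brain and works in rodents and primates. Without knockouts, that well-described labeling pattern is valuable evidence to compare against. Its epitope is also cytoplasmic, so gold should sit mainly along the inner membrane face.

Before ordering, align the immunogen region with your vole's predicted protein, or the prairie vole's. If it is poorly conserved, the goat C-terminal antibody is my second choice, provided it has published staining in fixed tissue. I'd choose the loop antibody only if you need an external epitope. Make sure you have an anti-rat ultrasmall gold secondary, since protein A binds rat IgG poorly.

Start with 4% paraformaldehyde plus 0.1% glutaraldehyde, 50 µm vibratome sections, a borohydride quench and freeze-thaw permeabilization. Titrate by peroxidase at about 1:500, 1:1,000 and 1:5,000, then use a few times the best concentration for gold, for 24 to 48 hours at 4 °C.

Expect dense striatal labeling, stained nigral and ventral tegmental neurons, and overlap with tyrosine hydroxylase. Locus coeruleus cell bodies make a good biological negative. Include a no-primary section too, because anti-rat secondaries may recognize vole IgG.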